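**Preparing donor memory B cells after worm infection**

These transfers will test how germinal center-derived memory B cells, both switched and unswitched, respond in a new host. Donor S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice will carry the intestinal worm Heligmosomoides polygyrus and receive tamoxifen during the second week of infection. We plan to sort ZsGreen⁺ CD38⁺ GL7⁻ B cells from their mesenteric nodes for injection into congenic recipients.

1. Test pilot donors first. The driver marks activated B cells too, and after protein immunization it labels little-divided memory that may lack germinal center ancestry. Whether infection does likewise is unsettled, and results differ across labs.
2. Stain IgD, IgM, CD80 and PD-L2, using uninfected and no-tamoxifen mice for background. ZsGreen probably suffices when labeled memory is chiefly switched or CD80⁺ PD-L2⁺ and labeled CD38⁺ GL7⁺ IgD⁺ cells are scarce.
3. Otherwise, sequence labeled IgD⁺ memory. Pervasive, substantial mutation supports the planned sort, while numerous near-germline antibodies suggest a mixture.
4. For a mixture, try donors also carrying Vav-tTA and tetO-H2B-mCherry, which report division. Switched gates lose wanted cells, and bait can enrich little-divided ones.
5. To begin mCherry dilution, inject 2 mg doxycycline intraperitoneally on day 6 and follow with six days of 1 g/L in 5% sucrose water. Administer 12 mg oral tamoxifen on day 9, and collect on day 12 or 19.
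6. Place the gate between bright follicular and dim germinal center cells. Transfer the mCherry-dim labeled memory, recording it as predominantly germinal center-derived.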